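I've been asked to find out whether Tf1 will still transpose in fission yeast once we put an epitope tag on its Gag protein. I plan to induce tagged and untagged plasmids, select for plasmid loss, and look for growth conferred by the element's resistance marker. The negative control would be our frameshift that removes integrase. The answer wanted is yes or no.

Does it matter how my negative control disables integrase? It would if I were using cDNA recombination to locate a host defect. For plasmid-expressed Tf1 in this yeast, losing the protein leaves about half of recombination, whereas losing only catalysis leaves about two-thirds.

But my readout is transposition itself, and either mutation brings that down to background. The frameshift gives me just the floor I need. I'll run the three plasmids as planned and call the tagged element active if it gives clearly more growth than the frameshift.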